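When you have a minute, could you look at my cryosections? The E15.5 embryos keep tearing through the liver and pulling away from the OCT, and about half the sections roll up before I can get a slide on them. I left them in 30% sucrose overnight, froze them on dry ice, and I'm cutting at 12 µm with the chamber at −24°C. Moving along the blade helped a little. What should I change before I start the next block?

Warm the chamber first, because −24°C is cold enough to make liver brittle and encourage curling. Try −18°C, including the specimen head if it has its own control, and let the block equilibrate for 30 minutes. If the liver still cracks, go to −16°C. Since moving along the blade helped, fit a new one, then set the anti-roll plate just beyond its edge or hold the leading edge of the OCT with a cold brush. Cutting at 14 to 16 µm also helps.

The pulling away is probably from sucrose left on the surface. For embryos you haven't frozen yet, make sure they have sunk, which can take two days at E15.5. Then give them an hour in equal parts 30% sucrose and OCT, blot gently, and leave them in fresh OCT for 30 minutes. Freeze the mold in isopentane chilled with dry ice, which is faster and gives smaller ice crystals.

Test the warmer setting on what remains of your current block. If the liver still tears and looks full of holes under the microscope, the problem is cryoprotection or freezing, and cutting adjustments will only partly help. For precious blocks already frozen that way, adhesive tape transfer is your best chance of intact sections.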